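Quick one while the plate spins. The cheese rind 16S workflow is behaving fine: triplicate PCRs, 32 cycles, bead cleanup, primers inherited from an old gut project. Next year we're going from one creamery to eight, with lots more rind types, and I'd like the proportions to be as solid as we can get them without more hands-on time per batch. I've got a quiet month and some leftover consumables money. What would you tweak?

I'd check the primers first, since gut favourites can undercount rind Actinobacteria.

• Run them through SILVA TestPrime for Brevibacterium, Corynebacterium, Staphylococcus and Halomonas. Poorly covered groups can still read high, depending on their competitors, so check a few extracts for excesses and deficits against qPCR shares (group copies over total 16S). If they disagree well beyond replicate variation, trial updated 515F/806R.

• Swap triplicates for one 25 microlitre reaction. Pooling adds little, so you save time.

• Try 25 cycles with about 10 ng of DNA to reduce bias and chimeras. Mould-heavy rinds may need 28.

• Spend the remaining money on a whole-cell mock community. Use it to check your bead beating, then include it and a blank in every batch.

During the quiet month, compare old and new workflows on a dozen varied rinds so that earlier data stay interpretable. Next year, mix creameries across plates so batch effects can't pass for creamery differences.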